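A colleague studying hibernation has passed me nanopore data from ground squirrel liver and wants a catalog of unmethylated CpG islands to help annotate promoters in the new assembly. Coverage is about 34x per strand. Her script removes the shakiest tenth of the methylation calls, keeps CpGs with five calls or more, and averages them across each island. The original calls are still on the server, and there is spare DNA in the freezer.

The CpGs she cares about may be the very ones her script removes. If calls were rejected evenly, 34x would leave almost everything above five. But rejection tends to hit the same sites repeatedly, especially in islands, and seems to favor unmethylated ones. An island could end up poorly represented or look more methylated than it is.

Before building the catalog, I'll hold the cutoff constant across the assembly and get total calls N and retained calls V for each CpG on each strand. The filter's toll is the number with N ≥ 5 and V < 5 divided by all CpGs in the category, which I'll work out for islands and for GC-content bins. Those with N < 5 are a separate coverage problem.

Losing about one island site in ten wouldn't surprise me, though that is a loose guide for human DNA and I have nothing firm for squirrels. If my count is substantial, I'll try a gentler cutoff or a different caller. Bisulfite sequencing of the spare DNA, covering both lost and retained sites, would tell me which methylation states are going missing.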